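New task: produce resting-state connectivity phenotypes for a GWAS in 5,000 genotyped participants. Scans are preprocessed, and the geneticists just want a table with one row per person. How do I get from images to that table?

I'd follow the UK Biobank approach. With denoised scans in a common space, run MELODIC group ICA at 25 and 100 dimensions, discard artefactual components, and extract individual time series by dual regression. Use Biobank's published maps instead if you want to replicate there.

In FSLNets, compute ridge partial correlations (rho around 0.5), Fisher transform, average across runs and flatten each upper triangle. Fifty nodes give 1,225 columns. Single edges are noisy and 5,000 is small for GWAS, so make node amplitudes and a handful of ICA components across edges your primary phenotypes.

Exclude poor registrations and high movers (say, mean framewise displacement above 0.3 mm), then inverse normal transform each column. Export with FID and IID matching the genotypes, and supply age, sex, motion, head size and site as covariates.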